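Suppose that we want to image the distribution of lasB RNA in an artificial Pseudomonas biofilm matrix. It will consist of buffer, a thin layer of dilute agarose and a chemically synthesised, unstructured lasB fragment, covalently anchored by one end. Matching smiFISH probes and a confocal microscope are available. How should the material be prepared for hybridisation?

One might fear that the RNA will wash out, but its covalent anchor prevents that.

Probing within a matrix also raises the question of access, since a target pressed against a partner can seem absent. Some paired proteins, for example, bind their bait only after separation, probably because the site lies between them. In real P. aeruginosa biofilms, extracellular DNA covers matrix transcripts, and partial DNase I digestion is needed to reveal them.

Such masking needs DNA bound to the RNA beforehand, and this recipe contains none. The enzyme would have nothing to remove, and short probes diffuse readily through dilute agarose. Equilibrate the intact gel in hybridisation buffer, add the probes overnight at 37°C, then wash and image alongside the usual scrambled-probe control.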